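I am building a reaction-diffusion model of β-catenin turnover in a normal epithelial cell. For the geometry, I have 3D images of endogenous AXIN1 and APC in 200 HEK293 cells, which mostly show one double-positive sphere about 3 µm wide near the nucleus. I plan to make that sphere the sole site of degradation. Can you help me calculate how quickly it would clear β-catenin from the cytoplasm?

Identify the sphere first. In HEK293, adenoviral E1B-55k aggregates endogenous AXIN1, APC, DVL2 and tankyrase into just such a body, and whether it degrades β-catenin is unknown. Your single sink could be artificial.

Labs report differing patterns and location is inconclusive, so check by co-staining E1B-55k. Make a hole-filled 3D mask and measure overlapping objects separately from other foci and diffuse signal. Test dispersal using two independent E1B-55k siRNAs and a control. Then take your geometry from a WNT-competent line lacking E1B-55k, allowing for unresolved complexes, before calculating clearance.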